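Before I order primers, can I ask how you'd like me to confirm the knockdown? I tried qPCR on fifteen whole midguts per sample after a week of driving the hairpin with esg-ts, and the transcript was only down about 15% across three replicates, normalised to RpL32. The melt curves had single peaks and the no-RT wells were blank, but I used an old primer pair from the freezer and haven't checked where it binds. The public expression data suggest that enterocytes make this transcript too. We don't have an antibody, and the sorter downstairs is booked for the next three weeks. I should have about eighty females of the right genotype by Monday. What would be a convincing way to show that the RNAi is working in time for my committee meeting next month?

I'd do RNA FISH, by HCR or smFISH, and measure the transcript inside the GFP-positive cells. Your qPCR doesn't mean the RNAi failed. Enterocytes supply most of the midgut RNA, so even complete knockdown in progenitors could give only a 15% drop.

1. Order probes now, as they can take a couple of weeks. For HCR, aim for about 20 probe pairs covering shared exons and excluding the hairpin region.

2. Map the old primers. Replace them if they overlap the hairpin fragment, since transgene RNA can mask knockdown. Aim for an 80 to 150 bp product spanning an exon junction, with 90 to 110% efficiency on a dilution series.

3. Cross the hairpin to tub-Gal4 with Gal80ts this week, or to Myo1A-ts for enterocytes, alongside a control cross. Allow about three weeks at 18°C, then five to seven days at 29°C. Whole-gut qPCR on three or four replicates will then show whether the hairpin works, though not how well it works in progenitors.

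4. Use about twenty of Monday's females for a FISH pilot and keep the rest at 18°C for the main run. Give each batch a week at 29°C with matched driver-only controls. Check that GFP survives the protocol, and add a GFP probe or antibody if it doesn't.

5. Image the same posterior midgut region in about ten guts per genotype, with identical settings. Score 20 to 30 progenitors per gut blind, treating each gut as one replicate. Neighbouring enterocytes are your internal control and should keep their signal.

Book the first free sorter slot as a fallback in case the transcript is too scarce for FISH. You'd need extra flies, roughly 50 to 100 guts per replicate, and a low-input RNA kit.

For the committee, one clear image pair and a per-gut plot would be convincing. A second, non-overlapping hairpin giving the same phenotype would answer their likely next question about specificity.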